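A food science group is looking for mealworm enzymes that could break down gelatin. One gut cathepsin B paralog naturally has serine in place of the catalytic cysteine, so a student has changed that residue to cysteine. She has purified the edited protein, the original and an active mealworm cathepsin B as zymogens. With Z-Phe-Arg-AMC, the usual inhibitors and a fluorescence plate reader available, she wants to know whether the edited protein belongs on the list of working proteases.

**1. Should she require that 10 µM E-64 abolish its signal?**

No. A naturally inactive paralog carries other substitutions, which the edit leaves in place. It can regain catalysis yet resist E-64 and CA-074, fail to label with DCG-04, and quickly digest itself. Her deciding comparison should be with the identically prepared original, immediately after brief activation.

**2. How should she make the measurement?**

She first aligns the paralog with active relatives. Loss of Glu245 can prevent Z-Arg-Arg-AMC cleavage, while changes at His110, His111 or Asp224 may impair CA-074 binding and exopeptidase activity.

She treats both versions with immobilized pepsin at pH 4 and room temperature, sampling closely over the first few minutes to find the peak. She stops each sample with 10 µM pepstatin A, spins out the beads and assays at once. Substrate blanks, a pepsin-only mock, unprocessed zymogen and the active relative run alongside.

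Each 200 µL well contains about 70 nM enzyme, 25 µM Z-Phe-Arg-AMC and 2 mM DTT in citrate-phosphate buffer. She scans pH, reads for thirty minutes at room temperature and takes initial slopes.

She then titrates E-64 and CA-074 from 0.01 to 100 µM. Inhibitor and vehicle wells both get fifteen minutes of preincubation, so decay cannot pass for inhibition. Residual activity is (inhibited slope − blank slope)/(vehicle slope − blank slope).

**3. What earns the protein a place on the list?**

It must cleave reproducibly, at a rate that rises with processing and concentration, while the original and mock stay at background. She confirms this by digesting gelatin and another protein with pepstatin present. A gel must show that the original was processed and survived. Similar activity in the original suggests contamination, and an independent preparation helps exclude a batch-specific contaminant.

Weak inhibition does not cancel that pattern. The evidence for such behavior is narrow, however, so her own time course and titration must show how this protein behaves.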